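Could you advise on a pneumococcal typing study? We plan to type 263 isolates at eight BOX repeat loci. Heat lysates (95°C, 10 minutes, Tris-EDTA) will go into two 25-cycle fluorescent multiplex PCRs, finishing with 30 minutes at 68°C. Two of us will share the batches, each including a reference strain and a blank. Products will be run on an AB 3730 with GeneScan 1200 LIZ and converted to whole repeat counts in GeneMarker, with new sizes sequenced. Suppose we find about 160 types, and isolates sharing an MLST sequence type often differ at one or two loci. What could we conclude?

My first question is whether two people working in separate batches could give the same isolate different types. BOX loci vary mainly in the number of 45 bp boxB units, so rounding to the wrong count takes a sizing error of roughly 20 bp. Capillary runs with an internal ladder usually agree within a base or two, perhaps a few for long fragments. Incomplete A addition shifts a peak by only one base, and the final extension limits that. Repeats this long also stutter very little. The reference strain would reveal batch drift, and sequencing anchors new sizes, so I don't see a realistic route to frequent miscalls.

Could differences in lysate quality matter instead? A weak lysate might lose a long product in a multiplex, but that gives a missing peak rather than a different count. It would inflate the number of types only if failures were scored as alleles, so I'd rerun any missing locus singly.

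Then I ask whether the pattern makes biological sense. MLST samples seven conserved housekeeping genes, whereas repeat arrays can change through slippage as well as recombination. Differences at one or two of eight loci are what I'd expect among close relatives.

I'd conclude that the roughly 160 types reflect real diversity, and that BOX typing resolves variation within MLST sequence types in this collection. Isolates sharing a sequence type and differing at one or two loci are most likely related variants of one lineage. Those profiles alone would neither establish nor exclude recent transmission.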